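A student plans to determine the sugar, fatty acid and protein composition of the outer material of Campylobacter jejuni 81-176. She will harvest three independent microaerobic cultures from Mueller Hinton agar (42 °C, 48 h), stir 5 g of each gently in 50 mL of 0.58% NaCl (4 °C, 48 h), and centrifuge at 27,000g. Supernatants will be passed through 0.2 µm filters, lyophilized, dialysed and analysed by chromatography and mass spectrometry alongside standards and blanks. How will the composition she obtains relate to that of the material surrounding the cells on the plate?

Stirring in saline releases material that is loosely held at the cell surface, including capsular polysaccharide, shed outer membrane vesicles with their lipooligosaccharide, and secreted or weakly bound proteins. Centrifugation and filtration remove the cells, while dialysis removes salt and small molecules.

It is reasonable to wonder whether two days of extraction would break the bacteria open and add their contents. That would be a serious problem if the conditions attacked the envelope, because the cells contain far more protein than their coating does. However, 0.58% NaCl is about 0.1 M, somewhat below physiological saline and a mild environment for a walled bacterium. There is no detergent, chelator or strong shear, and the cold slows autolytic enzymes. Although C. jejuni does not grow at 4 °C, it generally survives for days under refrigeration, and even cells that stop forming colonies tend to remain physically intact. Those cells will end up in the pellet.

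Sensitive mass spectrometry will still detect some abundant cytoplasmic proteins. Some cells will already have lysed during 48 hours of growth, so such proteins are also part of what surrounds the cells on the plate, and finding them would not in itself mean that the extraction had failed.

Her results should therefore give a reasonable picture of the loosely attached, nondialysable material around the cells, with firmly anchored components underrepresented. She can expect capsular and lipooligosaccharide sugars, fatty acids from lipid A and vesicle phospholipids, and a protein mixture that includes flagellar, outer membrane and periplasmic proteins, with the three cultures showing how reproducible the proportions are.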